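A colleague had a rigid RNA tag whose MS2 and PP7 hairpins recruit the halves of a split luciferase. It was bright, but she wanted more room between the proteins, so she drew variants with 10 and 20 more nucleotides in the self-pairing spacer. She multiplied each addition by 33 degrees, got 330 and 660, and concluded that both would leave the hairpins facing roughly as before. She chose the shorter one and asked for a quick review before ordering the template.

She has probably chosen the darker variant. The 33 degrees applies to a base pair, and her spacer supplies both strands of its helix, so she has doubled the rotation. The design should be redone as follows.

1. Fold each complete tag and count the pairs added relative to the bright one. Half the added nucleotides is the starting estimate, giving 5 and 10 pairs.

2. Allow 33 degrees and 0.28 nm per pair. The shorter variant moves about 165 degrees and 1.4 nm, and the longer about 330 degrees and 2.8 nm.

3. Rank by rotation before distance. A half turn points the reporter halves away from each other and can leave only background, even with flexible protein linkers. A full turn realigns them, and the extra distance merely dims the signal. The 20-nucleotide addition is therefore the better candidate.

4. Make a spacer series spanning at least 20 added nucleotides. Junction geometry shifts the angles, so look for a trough around 8 to 11 and a rebound around 18 to 22. Distance alone cannot explain a rebound.

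5. Try both hairpin orders, since order can decide whether there is any light. Expect little from changing stem or linker lengths.

6. Rescreen neighboring spacers if the reporter changes, because bulkier fusions may need slightly more room.

She should use low-affinity SmBiT and report fold change over reporter without RNA. Single hairpins and a binding-defective mutant should stay dark, and a flexible tag provides a benchmark. She should also titrate the RNA and compare matched amounts, because excess RNA puts the halves on separate molecules.

This explanation rests on luminescence and modeling in one scaffold family, and two nucleotides per step is an inference. She should recount pairs in her own scaffold and check any dark variant for misfolding.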